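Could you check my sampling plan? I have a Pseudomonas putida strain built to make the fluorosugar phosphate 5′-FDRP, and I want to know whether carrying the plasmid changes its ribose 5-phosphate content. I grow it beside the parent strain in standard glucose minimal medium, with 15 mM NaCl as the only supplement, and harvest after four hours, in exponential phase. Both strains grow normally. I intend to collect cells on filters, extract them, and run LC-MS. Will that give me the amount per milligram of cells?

Yes, extracting the cells is the right approach here.

Cell extracts can mislead when P. putida spends a day or two in millimolar fluoride. Membranes can then be damaged despite normal growth, and 5′-FDRP is found mostly in the medium. Your only supplement is chloride, which does not cause that damage at 15 mM. In these young, fluoride-free cultures, you can expect intact membranes to retain a charged metabolite, so go ahead as planned.

1. Grow at least three independent cultures of each strain, and harvest them at matching densities.
2. Filter a known volume quickly and plunge the filter into cold extraction solvent, because sugar phosphates turn over within seconds.
3. Include a labeled internal standard in the solvent to correct for handling losses and ion suppression.
4. Confirm that your chromatography separates ribose 5-phosphate from the other pentose phosphates.
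5. Multiply the corrected concentration by the extract volume, and divide by the dry weight of the cells filtered.

Compare the strains on those values, treating each culture as one replicate.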